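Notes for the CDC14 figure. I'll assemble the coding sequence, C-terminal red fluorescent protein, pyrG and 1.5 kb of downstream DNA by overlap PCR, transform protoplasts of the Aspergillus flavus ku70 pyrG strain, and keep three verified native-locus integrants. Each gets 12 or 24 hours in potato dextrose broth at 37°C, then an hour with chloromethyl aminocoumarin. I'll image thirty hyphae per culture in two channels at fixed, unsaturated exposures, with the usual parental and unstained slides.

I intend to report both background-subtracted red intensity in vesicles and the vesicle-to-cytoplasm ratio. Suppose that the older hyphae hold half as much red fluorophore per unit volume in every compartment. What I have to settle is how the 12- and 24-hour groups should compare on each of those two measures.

At a fixed, unsaturated exposure, red signal above background is proportional to the amount of fluorophore in the volume sampled. The coumarin dye marks vacuoles and related vesicles in the blue channel, so I can outline them independently of their red brightness. The parental slides at each age give the camera offset and autofluorescence to subtract from both vesicle and cytoplasm readings.

The two measures then report different things. Vesicle intensity follows the local concentration of fluorophore, for vesicles of comparable size and focus. The ratio follows its distribution, and any factor common to both compartments cancels. For example, corrected readings of 800 in vesicles and 200 in cytoplasm at 12 hours would become 400 and 100 at 24 hours, giving a ratio of 4 both times.

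Could the C-terminal tag impair CDC14? It could, but the same three integrants carry the same fusion at both ages. To alter this comparison, the tag would have to make the fluorophore redistribute with age, and I'm supposing an equal halving everywhere. Both measures follow from where the fluorophore is, however well the phosphatase works, so the prediction is unaffected.

I'll average the thirty hyphae within each culture and pair the two ages by integrant, giving three paired values for each measure. The older hyphae may give slightly noisier ratios because their cytoplasmic signal is closer to background.

The figure should show background-subtracted vesicle intensity at 24 hours at about half its 12-hour value, and a vesicle-to-cytoplasm ratio that is the same at both ages. The legend will describe a general fall in red signal with unchanged relative enrichment in vesicles.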